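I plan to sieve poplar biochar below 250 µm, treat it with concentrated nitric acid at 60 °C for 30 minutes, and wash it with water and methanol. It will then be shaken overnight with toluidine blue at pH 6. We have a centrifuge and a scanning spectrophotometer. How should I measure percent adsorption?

You'll be measuring dye amid whatever else the solid releases, and a sample's other ingredients can weaken a signal that pure standards give in full. In mass spectrometry, removing sodium from plasma strengthens some amino acid signals, probably because sodium hinders ionization.

Here, weakened absorbance would count as extra adsorption. Char treated like yours can shed fragments despite washing, and these apparently bind dye, shifting its band about 35 nm toward the red. A char-only blank subtracts just their color.

Before calculating anything, shake char in dye-free buffer at your assay's dose and duration, centrifuge, and add known dye to part of the liquid. Scan this and your test supernatant, subtracting the dye-free portion. If band shapes match buffer standards and the addition reads correctly, use the usual percentage. Otherwise withhold it and validate another method, such as chromatography with spike recovery.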